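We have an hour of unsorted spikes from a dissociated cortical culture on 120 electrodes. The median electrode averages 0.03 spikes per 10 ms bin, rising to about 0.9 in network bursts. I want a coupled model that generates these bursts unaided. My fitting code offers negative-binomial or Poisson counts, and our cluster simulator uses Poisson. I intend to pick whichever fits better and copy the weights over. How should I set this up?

A quick transfer of negative-binomial weights would probably get burst duration wrong, giving plenty of bursts that go on too long. Strong excitation can hold a saturating network at high activity. Extra spikes then achieve little, but successive empty bins can bring it down. At your burst mean, with the shape chosen below, about three quarters of bins are empty, whereas Poisson leaves only about two fifths. You would be removing what appears to be a main way out of a burst.

Fitting under Poisson from the outset has a different drawback. Expect hardly any bursts, apparently because those couplings cannot maintain the active state.

Proceed in this order.

1. Define each electrode's input H as its bias plus filtered spikes from the other electrodes, minus adaptation. Set its mean to λ = λmax/(1 + exp(−H))^γ, and fit λmax and γ. An exponential link is unlikely to burst properly.
2. Use the negative-binomial likelihood with shape r fixed at five times the median electrode's mean, or 0.15. Check that this lies between quiet and burst counts.
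3. In place of self-history filters, use about five adaptation variables, each following c ← c(1 − dt/τ) + S·dt/τ, with spike count S and bin width dt. Fit the timescales τ and gains, shared across electrodes. These provide the refractory period after a burst.
4. Let the model run on its own spikes, and compare burst durations, sizes, intervals and electrode activation order with your hour of data. Good next-bin prediction does not show that it can burst.
5. Most importantly, preserve the sampler on the cluster. Draw g from Gamma(shape 0.15, scale 1/0.15), independently for every electrode and bin, and request Poisson(gλ).

If the cluster cannot do that, run both samplers locally and report the differences. This account rests on qualitative evidence from a single preparation, so their size is unknown.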